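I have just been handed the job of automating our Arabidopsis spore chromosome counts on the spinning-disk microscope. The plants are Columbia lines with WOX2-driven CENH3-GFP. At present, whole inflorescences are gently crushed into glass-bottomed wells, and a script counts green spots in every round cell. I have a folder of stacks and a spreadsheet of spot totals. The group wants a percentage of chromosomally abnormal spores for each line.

Each total comes from whatever glows green in a cell, and a crushed inflorescence supplies cells of every age. Meiocytes, tetrads and young microspores typically have one autofluorescent dot, which lasts until the mid-uninucleate stage. WOX2 labeling only begins in late uninucleate spores. My script could therefore give a healthy young spore one chromosome. Older cells bring mitotic doublets, diffuse vegetative signal and condensed nuclei. A pooled percentage would largely measure bud age.

So I need to select by stage before detecting spots. I will image ordered buds from a diploid reporter plant and a nontransgenic plant at identical settings, looking for where the control dot is gone and reporter dots are sharp. Other labs report mixed results, which makes this check necessary on our instrument.

Then I will give the script only complete stacks of enlarged, vacuolate spores with one decondensed nucleus and no doublets, aiming for three replicates of at least 100. I will compare each distribution with the diploid's. Extra dots support gain, but merging lowers counts, so apparent losses need meiosis II spreads.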